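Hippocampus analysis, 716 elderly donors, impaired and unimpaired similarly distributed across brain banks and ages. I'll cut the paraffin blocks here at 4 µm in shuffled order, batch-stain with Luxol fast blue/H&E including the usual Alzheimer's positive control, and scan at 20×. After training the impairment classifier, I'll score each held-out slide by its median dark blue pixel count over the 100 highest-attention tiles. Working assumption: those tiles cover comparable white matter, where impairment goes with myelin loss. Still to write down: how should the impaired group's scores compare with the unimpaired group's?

Luxol fast blue was developed for fixed nervous tissue and relies on myelin constituents that survive processing and retain dye during differentiation. Paraffin-embedded human hippocampus meets those requirements, with well-myelinated tracts in the alveus, fimbria and adjacent white matter. Sections of 4 µm will be paler than traditional thicker ones, but uniform thickness preserves the comparison. Less myelin should leave fewer pixels within a fixed dark blue range.

Staining strength is the most obvious concern, since differentiation varies between runs and a threshold can turn modest colour shifts into large count changes. To create or reverse a group difference, however, that variation would have to track impairment. Cutting in shuffled order and staining in one laboratory make that unlikely, while the balance across banks and ages limits differences in fixation and storage. Across 716 donors, the remaining variation should mainly widen both distributions. The Alzheimer's control can reveal a failed run, although it does not calibrate myelin content.

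Haematoxylin is another source of dark pixels, so gliosis could partly offset myelin loss. Nuclei occupy only a small fraction of white matter compared with myelinated fibres, though, and are more purple. Reversing the result would take a large increase in cellularity together with a colour range that mostly captures nuclei, which is unlikely with a sensible threshold. Attention could also select different anatomy in each group, but the working assumption of comparable white matter sets that aside, and viewing the selected tiles can confirm it.

The prediction to write down is that the impaired group should have lower median dark blue pixel counts than the unimpaired group, consistent with reduced myelin staining in the highest-attention tiles. Substantial overlap between individual donors is likely, and the size of the shift cannot be specified in advance.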